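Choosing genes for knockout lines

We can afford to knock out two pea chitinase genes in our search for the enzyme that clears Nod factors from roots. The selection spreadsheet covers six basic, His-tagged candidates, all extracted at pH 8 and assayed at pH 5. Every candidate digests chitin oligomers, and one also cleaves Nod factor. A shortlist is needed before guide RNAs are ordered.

1. Keep the five negatives in contention, because this workflow can hide Nod factor cleavage while sparing chitin digestion.
2. Re-extract all candidates at pH 7.5, checking that this is well away from each pI. Immediately mix eluates 1:1 with glycerol and neutralise, aiming to preserve activity.
3. Assay fresh at pH 7.0, diluting strongly so that the imidazole needs no dialysis.
4. Compare pH 5, 6 and 7 for remaining negatives, since these conditions are proven for only one enzyme.
5. Rank the genes afterwards, or you may discard the right target.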